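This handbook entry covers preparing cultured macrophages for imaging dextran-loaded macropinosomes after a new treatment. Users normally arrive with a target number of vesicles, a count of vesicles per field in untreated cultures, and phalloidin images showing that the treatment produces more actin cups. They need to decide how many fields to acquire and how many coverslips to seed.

1. Divide the vesicle target by the untreated vesicles per field, and seed enough coverslips for that many fields. Extra cups do not justify fewer, because stalled or abortive cups add no vesicles.
2. Pulse treated and control cultures with dextran in parallel, wash, and count filled vesicles over equal areas. Retained cargo reports completed engulfment.
3. Reduce the numbers only if independent preparations show a cargo gain. Some stimuli raise both readouts, but gadolinium in intact Hydra raises cups without detectably raising filled vesicles, so each treatment needs checking.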